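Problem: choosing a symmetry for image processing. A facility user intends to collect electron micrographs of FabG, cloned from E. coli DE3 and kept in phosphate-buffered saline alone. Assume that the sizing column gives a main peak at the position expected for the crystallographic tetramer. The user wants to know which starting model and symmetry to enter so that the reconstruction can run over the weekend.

Measure the particle masses before imposing any symmetry or using the crystal as a reference. This variant, left unreduced, runs like a tetramer on a sizing column but is predominantly a hexamer. Forcing tetramer symmetry on such particles can yield a convincing but false map.

1. Look for cysteines in the expressed sequence. The DE3 protein's Cys167 is required for the disulfide on which the hexamer depends, whereas K12 has arginine there.
2. Compare 10 µg samples by SDS-PAGE with and without β-mercaptoethanol. A larger band lost on reduction signals linked chains.
3. Count subunits by mass photometry at roughly 100 nM and by native mass spectrometry at several points spanning 0.15–40 µM, including the grid concentration if it is in range. Repeat with DTT, which converts this protein to a dimer–tetramer equilibrium. Where these masses contradict the column, trust the masses.

A count of six does not tell you the symmetry, and how the six chains pack remains an open question. If hexamers dominate, generate a starting model from the images themselves and begin with no symmetry imposed.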